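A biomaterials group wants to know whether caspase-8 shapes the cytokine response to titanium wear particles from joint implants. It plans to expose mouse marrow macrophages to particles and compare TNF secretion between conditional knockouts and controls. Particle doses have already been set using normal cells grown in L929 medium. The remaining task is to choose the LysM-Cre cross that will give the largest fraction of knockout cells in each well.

Suppose fractions e, t and u lose caspase-8 early, late and never. If early loss kills and survivors expand equally, knockout purity is t/(t + u). Flox/null cells need just one excision, which may shift t into e and enrich escapers. Requiring two may preserve t without necroptosis blockade, which can mask cytokine effects.

Therefore use flox/flox LysM-Cre marrow, and also replace variable L929 medium with 100 ng/mL recombinant M-CSF. This model is untested and outcomes differ among labs, so check yield and confirm deletion by PCR and immunoblot.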